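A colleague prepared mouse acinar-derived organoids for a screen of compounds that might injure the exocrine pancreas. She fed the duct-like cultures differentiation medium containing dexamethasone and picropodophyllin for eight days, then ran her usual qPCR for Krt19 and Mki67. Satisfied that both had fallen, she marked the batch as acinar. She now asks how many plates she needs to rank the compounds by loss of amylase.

Plate numbers should wait, because her markers do not establish maturation. Both fall during continuous treatment even while enzyme expression stays blunted, which could leave her screen little amylase to lose. The two drugs help early and interfere later. She should supply 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, then switch entirely to medium without them on days 4 and 6. On day 8, she should compare Amylase and Cpa1 against her original schedule, then size the screen from the better cultures' signal and variability.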